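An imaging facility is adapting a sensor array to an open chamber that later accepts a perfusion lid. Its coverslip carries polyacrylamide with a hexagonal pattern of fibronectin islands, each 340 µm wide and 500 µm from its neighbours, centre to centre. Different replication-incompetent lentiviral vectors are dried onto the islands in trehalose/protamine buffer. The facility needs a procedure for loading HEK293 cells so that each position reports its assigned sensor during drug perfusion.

Start with how a cell acquires the wrong sensor. Either vector reaches another island, or a cell picks up vector and then relocates. Both routes cross a gap of only 500 − 340 = 160 µm.

If the dried vector all dissolved and diffused freely, washing it away would seem sensible. However, it appears to stay largely on the surface and transduce cells that land there. A rinse then has little to usefully remove, while supplying flow that may carry vector or weakly attached cells across the gap. Flushing the chamber to prime it would supply such flow too. Nor is a wash needed to define the islands, since cells cannot grow on the repellent gel. The procedure follows from keeping that early flow to a minimum.

1. Print duplicates and vector-free islands, placing distinguishable reporters side by side.
2. Hold the coverslip on ice and use it that day. Freezing reduces transduction.
3. Mount it dry, and gently add cells in complete medium at about 40% confluence, without any prior rinse.
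4. Let the chamber stand for 30 minutes at room temperature.
5. Transfer it smoothly to 37 °C and 5% CO₂, leaving the medium and unattached cells in place.
6. After two to three days, prime the tubing separately, fit the lid and image. Established islands tolerate perfusion, but by day four they form easily detached mounds.
7. Calculate contamination as fluorescent cells divided by all cells on vector-free islands. When averaging sensor traces, give less weight to pixels that disagree with their island.

The transport explanation is untested, and the advice rests on qualitative experience with HEK293 cells on this surface. If you change the cells, buffer or substrate, compare rinsed and unrinsed coverslips from one print run. If contamination is high, inspect liquid handling and overgrowth first.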